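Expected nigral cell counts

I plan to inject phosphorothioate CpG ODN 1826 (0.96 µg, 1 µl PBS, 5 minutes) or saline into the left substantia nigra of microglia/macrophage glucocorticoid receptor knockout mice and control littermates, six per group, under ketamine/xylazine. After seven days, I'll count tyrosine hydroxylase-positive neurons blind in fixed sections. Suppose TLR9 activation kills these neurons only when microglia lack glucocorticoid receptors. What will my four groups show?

A nigral neuron first experiences anaesthesia, a nearby needle and five minutes of slow fluid displacement. Surgical stress raises corticosterone, which restrains control microglia but not knockout microglia. Needle injury could therefore matter more in knockouts, but it should remain local, and their saline group measures it.

The neuron then meets about 150 pmol of oligonucleotide, initially near 150 µM. Phosphorothioate DNA binds proteins and can be toxic regardless of sequence. However, this single small dose is diluted and taken up over minutes to hours, making widespread killing unlikely. Direct toxicity would also affect both genotypes, so it would not mimic a knockout-specific loss.

Over the following hours, microglia take the DNA into endosomes and activate TLR9. Controls contain the response, whereas knockouts sustain it over days. Seven days allows neuronal loss to develop, and that loss remains countable after inflammation subsides.

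Only CpG-injected knockouts should therefore show a clear fall in tyrosine hydroxylase-positive neurons in the left nigra. Saline-injected controls, saline-injected knockouts and CpG-injected controls should have similar, near-normal counts, with the right side essentially spared throughout. The expected result is a genotype-by-treatment interaction, although its size cannot be predicted from the premise.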